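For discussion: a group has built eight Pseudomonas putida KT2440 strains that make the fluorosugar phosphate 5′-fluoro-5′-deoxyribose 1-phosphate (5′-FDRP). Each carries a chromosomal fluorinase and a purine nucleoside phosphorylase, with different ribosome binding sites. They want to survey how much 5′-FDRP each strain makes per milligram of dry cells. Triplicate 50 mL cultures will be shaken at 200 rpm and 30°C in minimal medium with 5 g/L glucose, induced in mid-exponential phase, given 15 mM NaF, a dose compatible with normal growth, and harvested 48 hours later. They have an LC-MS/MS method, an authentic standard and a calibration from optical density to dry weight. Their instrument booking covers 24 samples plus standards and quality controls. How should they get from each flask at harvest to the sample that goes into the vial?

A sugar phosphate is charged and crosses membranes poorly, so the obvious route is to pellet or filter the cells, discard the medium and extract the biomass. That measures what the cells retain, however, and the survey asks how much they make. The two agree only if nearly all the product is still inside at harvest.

How little would have to be in the medium to break that condition? At a typical yield, 5 g/L glucose gives about 2 g/L dry cells. With 2 to 3 µL of water per milligram, the cells hold about 0.5% of the culture volume. An outside concentration just one two-hundredth of the inside one would therefore represent half the product.

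Nothing stated excludes that. Normal growth in fluoride does not establish intact membranes, because optical density can hide a damaged subpopulation, and 48 hours allows even slow leakage or export to accumulate. This does not show that release occurs, but it makes discarding the medium an unsupported gamble. Whole broth includes the product wherever it lies and fits the 24 slots at one sample per flask.

Mix each flask, read its optical density, and transfer 0.5 mL directly into 2 mL of cold 1:1 acetonitrile and methanol. Disrupt the cells in the cold, centrifuge out the debris, and put the clear extract in the vial. Correct for the fivefold dilution and divide by dry cell mass per millilitre of culture. Because medium salts can suppress a weak signal, establish the calibration and quantification limit in identically extracted broth from a nonproducing strain.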